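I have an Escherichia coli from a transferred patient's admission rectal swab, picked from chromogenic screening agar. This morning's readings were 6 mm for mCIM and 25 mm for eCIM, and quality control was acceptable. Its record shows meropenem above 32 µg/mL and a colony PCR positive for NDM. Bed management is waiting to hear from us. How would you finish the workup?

Most people would first subtract the zones and apply the 5 mm rule, and here that is right. Your 19 mm difference indicates a metallo-β-lactamase. Screening isolates deserve more caution when resistance or a matching gene has not been shown, since a heavy load of cells with a feeble serine enzyme can turn both tests positive. This E. coli already has high-level resistance explained by NDM. Finalize the result today without further confirmation of class, and tell bed management to use your normal isolation arrangements for a carbapenemase carrier.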